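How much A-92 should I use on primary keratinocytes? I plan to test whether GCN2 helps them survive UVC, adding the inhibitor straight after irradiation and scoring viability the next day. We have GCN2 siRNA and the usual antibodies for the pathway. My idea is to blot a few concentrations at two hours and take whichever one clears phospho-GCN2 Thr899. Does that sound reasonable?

Blot phospho-eIF2α (Ser51) as well before you choose. In UVC-treated U2OS cells, about 5 µM A-92 stops that signal from rising while most of the Thr899 band survives. Around 20 µM, the drug raises phospho-eIF2α by itself, which could confound a survival assay. Labs don't all get the same result, so look for this split in your keratinocytes.

Run vehicle and doubling doses from 1.25 to 20 µM on irradiated and unirradiated cells, using your planned timing. Probe both phosphosites and both total proteins. Include siRNA-treated cells to see how much of the response needs GCN2.

Normalize phospho-eIF2α to total eIF2α. Then find the lowest dose that returns irradiated cells to baseline, or to the irradiated knockdown level if part of the response is independent of GCN2. Its drug-only lane must stay at baseline.

I would change my mind about your plan if both phosphosites faded at the same doses, since either would then serve. If Thr899 lingers, start your survival assay at the dose picked from eIF2α.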